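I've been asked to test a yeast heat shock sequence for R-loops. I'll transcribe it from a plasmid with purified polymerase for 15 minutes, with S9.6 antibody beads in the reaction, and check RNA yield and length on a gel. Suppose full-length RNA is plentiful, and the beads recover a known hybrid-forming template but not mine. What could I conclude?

The obvious worry is failed transcription, which abundant intact RNA would exclude.

More interesting is a negative resting on someone else's positive, since sample preparation can dismantle weak associations and leave strong ones. A protein can vanish from yeast stress granule pellets while markers remain, probably by detaching during lysis. Hybrids at freshly induced genes probably suffer similarly during DNA extraction, hence the use of crosslinked RNase H1 in cells.

But that requires extraction or digestion between formation and capture. I have neither, because the antibody is present as the RNA is made. I'll run the pull-down as written, and read a negative as no detectable hybrid on this template under these reaction conditions.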